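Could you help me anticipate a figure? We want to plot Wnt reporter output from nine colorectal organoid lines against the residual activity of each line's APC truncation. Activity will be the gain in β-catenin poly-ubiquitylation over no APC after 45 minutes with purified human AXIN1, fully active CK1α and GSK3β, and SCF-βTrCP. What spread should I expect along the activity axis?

Expect the points to bunch near zero gain, leaving little to correlate. This reaction runs without APC, wild type adds only moderately, and partly active truncations look inactive.

Widen that axis first by partially inhibiting GSK3. Pilot wild type and no APC against vehicle and several CHIR-99021 doses. With 5 mM ATP and 150 nM AXIN1-kinase complex, use 5 µM and stop at 30 minutes. Wild type should then stimulate about sixfold, and a partly active truncation such as T1556* about half as much. Measure all nine truncations and both references at your best dose, and plot those values.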